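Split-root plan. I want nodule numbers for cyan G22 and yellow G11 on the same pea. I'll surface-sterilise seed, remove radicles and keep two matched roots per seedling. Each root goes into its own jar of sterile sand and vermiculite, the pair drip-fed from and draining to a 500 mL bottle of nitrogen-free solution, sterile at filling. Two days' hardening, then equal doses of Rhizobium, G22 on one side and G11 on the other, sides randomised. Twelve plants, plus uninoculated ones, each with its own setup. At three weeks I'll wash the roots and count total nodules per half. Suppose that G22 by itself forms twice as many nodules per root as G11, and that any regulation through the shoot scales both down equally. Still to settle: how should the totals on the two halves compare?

A total nodule count tells me how many infections succeeded on a root, but nothing about which strain caused them. If the halves stayed separate, equal scaling through the shoot would preserve the ratio, and I'd expect twice as many on the G22 side. So I need to ask whether they do stay separate.

An occasional splash between jars would deliver few cells against a large resident inoculum, and I doubt that would shift the totals much. The plumbing is a much bigger route. Both jars drain into the bottle that feeds both jars. Rhizobia wash readily through sand and vermiculite, survive in nitrogen-free solution and multiply on root exudates. The bottle is sterile only until the first inoculated drainage arrives, after which it continually delivers both strains to both roots. The uninoculated plants have their own bottles, so they would stay free of nodules and reveal none of this.

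To matter, the exchange must happen while nodules are still being initiated. With recirculating drip feed, I'd expect substantial transfer within hours to a few days, while new susceptible root keeps forming for much longer. Each resident strain gets a head start, which may preserve some difference, but much of the nodulation will occur in a mixed population. Similar totals would then look just like two strains with equal nodulating ability.

I expect the two halves to have similar totals, much nearer 1:1 than 2:1, perhaps with a modest excess on the G22 side, and with cyan and yellow nodules on both. To recover the 2:1 comparison, I'd give each jar its own reservoir and tubing, or send the drainage to waste with no backflow. I'd also score nodule fluorescence at harvest to verify separation. Scoring colours with the shared bottle would expose the mixing, but would measure competition between the strains instead of each strain's separate nodule number.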